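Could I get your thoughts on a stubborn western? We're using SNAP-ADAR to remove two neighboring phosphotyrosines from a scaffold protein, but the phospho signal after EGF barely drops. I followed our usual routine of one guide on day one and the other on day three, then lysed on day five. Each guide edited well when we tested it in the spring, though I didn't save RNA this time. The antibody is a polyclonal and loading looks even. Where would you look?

I'd look first at whether both sites are still edited on day five. The first guide has had four days to dilute while the mRNA turns over. You could have mostly single mutants, which a polyclonal may still detect through the remaining phosphotyrosine.

Try both guides in one mix at their validated doses, redose both at 48 hours, and stimulate at about 72. Even if they overlap, short SNAP-ADAR guides seem to edit and then leave, so staggering is probably unnecessary.

Run that beside each guide alone and your staggered schedule, sequencing RNA on day three and at harvest with matched lysates. Top up the singles to the same total dose with a non-overlapping SNAP-ADAR guide. Only if the pair edits worse than those would I move to one guide spanning both tyrosines. If even the singles edit poorly, check SNAP-ADAR induction and total dose, and try fresh guide aliquots.

If editing is high at both sites, suspect the antibody, which may see other phosphotyrosines or a comigrating EGF-responsive protein. Knock down the scaffold to see whether the band goes, and test a tagged double Tyr-to-Cys construct, matching your edits, against wild type. Immunoprecipitating the scaffold removes a comigrating band, while signal from its other tyrosines calls for a site-specific antibody or mass spectrometry.

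The remaining possibility is old, unedited protein outlasting the experiment, which needs longer editing with redosing every two to three days, or knockdown and rescue with the mutant.

Normalize to total scaffold and run a lysate dilution series, since a saturated band easily hides a twofold drop.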